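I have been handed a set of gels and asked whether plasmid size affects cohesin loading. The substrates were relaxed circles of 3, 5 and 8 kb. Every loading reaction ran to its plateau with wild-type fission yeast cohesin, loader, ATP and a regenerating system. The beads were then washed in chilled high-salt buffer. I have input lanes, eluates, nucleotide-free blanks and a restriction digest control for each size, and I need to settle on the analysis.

My first question is whether anything besides loaded cohesin could account for these bands. I would worry if hydrolysis had been blocked, as with ADP·BeF₃ or a Walker B mutant. Cohesin and loader then stall with DNA enclosed outside the main ring, in a state that withstands chilled salt and releases cut DNA. Telling it from finished loading takes 60 minutes of high salt at 32°C.

Here, though, wild-type enzyme had a steady ATP supply throughout. Nothing held it at that stage, and the blanks lack the nucleotide needed to reach it. I can read the retained circles as loaded DNA in the ordinary way, without asking for new pull-downs.

For each size, I will divide the eluate band by its own input band, correcting for the volumes run. This also cancels the brighter staining of longer molecules. I will subtract the matching blank and check that digestion released the DNA. Then I will plot the fraction loaded against plasmid length and show the spread between any replicates.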